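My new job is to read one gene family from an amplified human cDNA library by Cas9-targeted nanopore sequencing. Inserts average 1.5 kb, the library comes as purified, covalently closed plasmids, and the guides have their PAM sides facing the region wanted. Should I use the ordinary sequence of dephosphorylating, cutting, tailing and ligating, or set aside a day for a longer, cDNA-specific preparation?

Relying on one modest modification to quiet a huge background makes me hesitate, since feeble activity adds up. A crippled biotin-making enzyme can still feed a bacterium that produces enough of it.

With linear amplified cDNA, phosphatase leaves masses of 3′ hydroxyls, which apparently take up adapters and put over half the available pores in the adapter state. That is why it gets terminal transferase and ddGTP before cutting, along with Cas9 digestion afterward to raise yield.

But that requires free ends on the background molecules, and mine are closed circles. An uncut plasmid offers nothing to ligase, and nothing for transferase to block. Ends will appear where Cas9 cuts, with the exposed side facing the way I want. I'll use the ordinary preparation.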